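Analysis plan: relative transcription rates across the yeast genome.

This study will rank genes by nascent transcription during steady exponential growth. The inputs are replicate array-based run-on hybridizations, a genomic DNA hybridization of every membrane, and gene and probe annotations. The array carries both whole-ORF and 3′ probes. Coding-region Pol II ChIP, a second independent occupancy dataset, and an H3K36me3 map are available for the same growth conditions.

Genomic DNA normalization handles probe differences, but it leaves run-on signal declining with ORF length more steeply than ChIP signal. Aligning the probe classes at their boundary would leave that decline within each class and overrank short genes. We will therefore remove the whole excess trend, using ChIP as the reference because it lacks the run-on labeling step.

1. We will divide run-on signal by genomic DNA signal from the same membrane, then normalize and average replicates. There will be no further division by length.
2. Run-on and ChIP values will be log2-transformed and converted to z-scores over shared genes. The run-on log2 mean and standard deviation (SD) will be retained.
3. Genes will be split wherever probe design changes.
4. Within each class, each assay's z-scores will be fitted against ORF length L by lowess, with a 20% span that will be widened if the fit is noisy.
5. We will define bias(L) = run-on curve(L) − ChIP curve(L). Using curves preserves gene-specific differences, which matters because ChIP also detects inactive polymerases.
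6. Distortion will be reported as the fold error 2^(bias × SD). If the curves agree, no correction will be applied.
7. Otherwise, we will compute corrected log2 rate = (run-on z − bias(L)) × SD + mean, then back-transform and rank.

To be accepted, the corrected length trend must follow ChIP within both classes, with no extra jump between them. We will also compare Spearman correlations with the independent occupancy data and H3K36me3 before and after correction.

Support for this procedure comes from a single yeast array platform, and its own contribution to accuracy has not been isolated. It assumes that ChIP's length trend is real. Reading the signals as rates also assumes uniform elongation speed, and any double-stranded probes will include antisense transcription.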